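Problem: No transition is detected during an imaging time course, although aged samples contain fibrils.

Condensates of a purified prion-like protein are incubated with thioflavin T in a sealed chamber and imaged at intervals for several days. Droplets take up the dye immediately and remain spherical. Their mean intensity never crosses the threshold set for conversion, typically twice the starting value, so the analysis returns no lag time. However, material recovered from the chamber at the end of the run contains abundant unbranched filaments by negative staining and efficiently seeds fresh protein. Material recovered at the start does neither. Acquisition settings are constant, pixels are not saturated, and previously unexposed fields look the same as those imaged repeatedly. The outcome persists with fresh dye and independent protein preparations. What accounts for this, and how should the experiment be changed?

The likeliest explanation is that fibrils form but mean droplet intensity fails to report them. ThT concentrates in condensates and fluoresces there without amyloid, probably because high viscosity restricts its rotation. Droplets can then remain spherical and look equally bright while the sample converts, so even a lower threshold may fail. Drop brightening as a criterion and time conversion by whole-sample fluorescence.

Two other causes merit checking. Fibrils may grow at droplet surfaces or in the dilute phase, outside the analysis masks, or this fibril form may give little ThT signal.

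1. Record bulk fluorescence in a sealed plate every 15 minutes from mixing (10 to 20 µM ThT, 440 nm excitation, 485 nm emission), and subtract a dye blank. Report the time to reach halfway from the starting signal to the plateau, and a lag only if an initial baseline is resolved. Seeding should shorten the half-time.

2. Confirm fibrils at early, middle and late points by negative staining and seeding.

3. Reanalyse the existing images for bright rims, puncta, pixel variance and signal outside the masks, since bulk readings cannot locate fibrils. If changes are local, measure those regions and collect z-stacks next time.

4. If the bulk curve is also flat, test the dye. Dilute fresh and aged samples into a buffer that dissolves fresh droplets, then read them at equal protein concentrations in about 20 µM ThT. A strong signal only in aged material implicates droplet background. If both are dim although fibrils remain, they stain poorly, and a different probe such as pFTAA is worth trying.

5. For kinetics without dye, measure resistance to dissolution. Prepare separate samples for eight to ten time points in triplicate, sampling closely on the first day. Dilute each tenfold into dissolving buffer, centrifuge at about 100,000 g for 30 minutes, and quantify pellet and supernatant by SDS-PAGE. The starting sample should leave almost no pellet. Nonamyloid gels can also pellet and labile fibrils may dissolve, so if sedimentation disagrees with step 2, use negative staining or seeding activity across serial dilutions as the time course.

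If individual droplets must be followed, try ThT fluorescence lifetime imaging, which is largely independent of dye concentration, calibrated against fresh droplets and mature fibrils and checked against bulk kinetics. FRAP with about 1% labelled protein is more accessible, although it reports solidification and cannot identify amyloid.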